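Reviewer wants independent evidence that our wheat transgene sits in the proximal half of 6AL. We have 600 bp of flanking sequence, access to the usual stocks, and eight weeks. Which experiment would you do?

I'd map the flanking sequence by PCR on Chinese Spring aneuploid and deletion lines. They don't need to carry the transgene, because you are locating the native site, and it should take three or four weeks with seed in hand.

First BLAST the 600 bp against the Chinese Spring reference to identify its position, repeats and the 6B and 6D homoeologues. Design two primer pairs giving 150 to 400 bp products, with 6A-specific bases at their 3' ends.

Test Chinese Spring, your untransformed parent, the three group 6 nullisomic-tetrasomic types, ditelosomic 6AS and the available 6AL deletion lines. Include an unrelated control amplicon in each tube so that blanks are meaningful. Loss of the product in nulli-6A and ditelo 6AS establishes the arm. Check the fraction lengths, which are approximate, before sowing, since proving "proximal half" requires retention in a line broken at or below about 0.5. Otherwise, report the interval you can support.

Call the site proximal only if the lines with more distal breakpoints are positive too, because a deletion line occasionally retains a hidden distal fragment. Include at least two, one broken just beyond your boundary. If they are negative on retesting, place the site without the boundary line.

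Also sequence a transgene junction product from your own line to tie the insertion to that flank.

If the flank is too repetitive, map the junction against 6A markers in an existing segregating population of about 100 plants. FISH shows the position directly, but I'd only choose it with a lab that routinely detects small targets in wheat.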